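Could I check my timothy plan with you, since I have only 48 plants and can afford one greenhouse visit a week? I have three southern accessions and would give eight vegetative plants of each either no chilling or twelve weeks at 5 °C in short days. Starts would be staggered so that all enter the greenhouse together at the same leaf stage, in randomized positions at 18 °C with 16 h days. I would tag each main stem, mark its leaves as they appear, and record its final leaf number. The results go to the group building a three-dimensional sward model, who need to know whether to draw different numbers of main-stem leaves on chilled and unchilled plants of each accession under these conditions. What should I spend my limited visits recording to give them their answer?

A stem only has a final leaf number once its apex switches to making a head. In an annual cereal you can nearly take that for granted, but timothy is a perennial, and its stems can elongate while remaining vegetative. A tall stem that has slowed down could therefore look finished when it isn't. Southern accessions generally need little or no chilling to flower, and your 16 h days should encourage them, so I expect most stems in both treatments to head. I'm fairly confident of that, though less so for every individual plant.

You might also worry that the chilled plants will keep growing at 5 °C and arrive with a head start. Matching leaf stage at entry deals with the visible difference. They may still carry more unexpanded leaves inside the shoot, but those belong in the total the modellers will draw. Likewise, your design doesn't separate cold from short days or age, but the group is asking about plants given these treatments, so it doesn't need to.

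Weekly visits should be enough. At 18 °C I'd expect roughly one leaf between visits, occasionally two, and your marks will preserve the count as the lower leaves wither. The tag keeps you from following a daughter tiller by mistake. You would get only rough heading dates, but precise ones wouldn't answer their question anyway. Chilling could bring heading forward through faster leaf appearance or stem extension without changing the number of leaves, which is why your direct count is the right measurement.

Eight plants per group won't resolve tiny differences. If plants vary with a standard deviation of about one leaf, you will estimate each accession's chilling effect to within roughly one leaf either way. That should expose a difference of two or more, and the interval will tell the modellers how much a smaller one can be trusted.

So go ahead, and spend each visit marking new leaves and updating the cumulative count on the tagged stem. Call that count final only when you can see the flag leaf and head, and report any stem that never heads as still vegetative, with its count so far.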